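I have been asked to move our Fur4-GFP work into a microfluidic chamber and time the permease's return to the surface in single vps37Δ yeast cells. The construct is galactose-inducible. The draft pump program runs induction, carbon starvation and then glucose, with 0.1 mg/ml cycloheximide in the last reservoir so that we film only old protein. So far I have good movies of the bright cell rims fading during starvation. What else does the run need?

First I must take cycloheximide out of the main refeeding reservoir. At this dose it prevents detectable return of Fur4, even in vps37Δ cells that otherwise recycle it well. I would film stationary fluorescence and probably blame the chamber.

The promoter can limit new synthesis for me. I will flow galactose for about 90 minutes, glucose for 20, and carbon-free medium for about 60, until the rims vanish. Then one chamber gets glucose alone and another gets glucose with the drug. I will image at 3, 10, 30 and 60 minutes, expressing each background-corrected rim signal as a percentage of its value before starvation. Rims should reappear within the hour only in the first chamber. Wild type cannot be my positive control, since it sends Fur4 to the vacuole.

The evidence for this block is narrow, so I will check my setup against radiolabeled uracil uptake in matching flasks. Its mechanism is unknown, and I should not claim that recycling needs a newly made protein. Once confirmed, though, it lets me time internalization without return traffic.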